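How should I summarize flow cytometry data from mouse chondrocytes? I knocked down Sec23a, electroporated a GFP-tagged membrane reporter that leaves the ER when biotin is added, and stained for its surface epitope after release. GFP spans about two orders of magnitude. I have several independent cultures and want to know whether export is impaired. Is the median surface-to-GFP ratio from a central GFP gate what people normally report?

Best answer: Keep the bright cells, because that gate could hide your phenotype. Sec23b may cover modest loads, leaving a defect mainly where cargo is plentiful. One overall median can hide it too. Set low, medium and high GFP gates on each replicate's control, making the top fifth high, and copy them to the knockdown. In each gate, divide the knockdown's median background-corrected surface/GFP ratio by the control's. Report all three, prespecifying high as primary. Load dependence is uncertain in your system, so also plot transport against GFP and look for diverging curves.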